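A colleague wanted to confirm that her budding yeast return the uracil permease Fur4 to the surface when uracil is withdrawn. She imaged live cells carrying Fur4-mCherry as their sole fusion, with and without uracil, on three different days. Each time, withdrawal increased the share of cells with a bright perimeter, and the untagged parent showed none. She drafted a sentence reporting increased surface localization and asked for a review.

Most people would first compare the fraction of outlined cells between conditions for each day, and here that is the right analysis. It would fall short with an mTagBFP2 fusion, because that tag can produce false plasma membrane rings that come and go between experiments, even when untagged controls are clean. Those rings need repeated confirmation with a different fluorescent protein. Her only tag is mCherry, so that concern does not apply. She should plot the daily fractions, name the fusion in her sentence, and keep her conclusion.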